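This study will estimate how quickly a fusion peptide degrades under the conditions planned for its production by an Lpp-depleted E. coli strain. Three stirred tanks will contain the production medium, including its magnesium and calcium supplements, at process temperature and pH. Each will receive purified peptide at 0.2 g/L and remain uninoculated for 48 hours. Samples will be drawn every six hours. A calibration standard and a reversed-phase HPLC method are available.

The natural first choice is to acidify each sample, clarify it and run HPLC, and that is the analysis we will use. It can fail in reactor cultures with strong Lpp knockdown, where shed outer membrane vesicles probably enclose peptide and protect it from extraction. Such samples need an SDS-based gel measurement. These tanks are uninoculated, so there are no cells to shed vesicles, and the peptide enters as a free solute.

We will acidify measured aliquots immediately, centrifuge them and inject duplicates. Each batch will include a medium blank, a calibration series and medium spiked before acidification. Here the spike represents the analyte and is a valid recovery check.

Intact peptide peak areas will be converted to concentrations and corrected for dilution. For each tank, we will plot the natural logarithm of concentration against time. If the decline is linear, the rate constant k is the negative slope and the half-life is 0.693/k. We will report the mean and spread across tanks, or a lower bound on half-life if no loss is detectable.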